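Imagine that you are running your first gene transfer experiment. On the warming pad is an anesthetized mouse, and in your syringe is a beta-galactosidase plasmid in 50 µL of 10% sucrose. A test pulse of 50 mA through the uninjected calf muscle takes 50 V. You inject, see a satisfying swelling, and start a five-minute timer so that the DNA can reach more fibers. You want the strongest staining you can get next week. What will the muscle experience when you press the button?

It will experience about the field it would have had with no sucrose at all, and perhaps a little less. Let us see why.

Conductance is current over voltage, so your baseline is 1 mS. Sucrose carries no charge, and a fresh bolus cuts conductance nearly in half. To keep delivering 50 mA, the stimulator nearly doubles the voltage, and the field rises with it. But this is living tissue. Ions probably diffuse in while the fluid spreads out, and however impressive the swelling looked, about 40% of the drop has gone after a minute. By the time your timer rings, it has all gone. You will still get far more expression than from injection alone, but expect the first minute by itself to cost you about half.

So do your preparation before the injection. Take the baseline with the very electrodes and settings you will use. Arm the stimulator with room for twice that voltage, which here means about 100 V. Fix the electrodes to the needle so that you have almost nothing to move. Now inject, center them in the bolus, and pulse at once. Write down the delay, and match it in every mouse.

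Next, find out whether it worked. Divide the delivered current by the recorded voltage, and divide your baseline conductance by the answer. That gives the relative field, though only roughly, since the electrode surfaces contribute too. If it is no greater than one, assume no gain, and ask whether you were slow, off center or leaking.

These timings have a thin evidence base, particularly the suggestion that conductance overshoots, and they may vary with tissue, blood flow, volume and geometry. On a new rig, measure conductance and expression in separate muscles pulsed after zero, one and five minutes. And if you truly must wait, set your current for the conductance you will have when the wait ends.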